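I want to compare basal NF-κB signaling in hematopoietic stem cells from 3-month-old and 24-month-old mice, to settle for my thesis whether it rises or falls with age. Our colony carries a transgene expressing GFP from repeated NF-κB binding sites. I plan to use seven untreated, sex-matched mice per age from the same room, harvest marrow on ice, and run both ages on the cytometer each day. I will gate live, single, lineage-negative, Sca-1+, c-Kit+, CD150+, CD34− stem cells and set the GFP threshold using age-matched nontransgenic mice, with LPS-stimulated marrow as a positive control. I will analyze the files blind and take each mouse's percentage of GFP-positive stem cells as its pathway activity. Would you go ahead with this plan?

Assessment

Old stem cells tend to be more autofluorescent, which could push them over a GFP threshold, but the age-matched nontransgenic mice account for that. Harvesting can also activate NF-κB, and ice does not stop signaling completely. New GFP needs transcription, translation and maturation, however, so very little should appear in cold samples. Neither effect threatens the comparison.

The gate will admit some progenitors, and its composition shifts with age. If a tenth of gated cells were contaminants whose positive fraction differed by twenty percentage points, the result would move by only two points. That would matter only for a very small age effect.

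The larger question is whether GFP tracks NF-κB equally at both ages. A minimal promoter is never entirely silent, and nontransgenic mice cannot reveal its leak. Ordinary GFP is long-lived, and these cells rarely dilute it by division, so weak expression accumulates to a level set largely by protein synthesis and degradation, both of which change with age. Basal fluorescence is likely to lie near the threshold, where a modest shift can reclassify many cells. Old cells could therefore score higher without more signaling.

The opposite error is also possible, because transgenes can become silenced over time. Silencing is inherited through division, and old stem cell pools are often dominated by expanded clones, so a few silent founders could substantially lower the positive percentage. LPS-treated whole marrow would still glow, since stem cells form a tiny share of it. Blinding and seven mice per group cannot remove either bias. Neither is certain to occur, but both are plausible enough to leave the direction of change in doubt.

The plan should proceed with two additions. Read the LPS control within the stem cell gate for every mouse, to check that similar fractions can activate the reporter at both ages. The second addition must bypass the transgene, because a response to strong stimulation does not show that weak basal activity is detected. A percentage counts only cells that cross the threshold and still carry stem cell markers. Signaling could rise modestly in many old cells without turning them green, while strongly activated cells might differentiate and leave the gate. These are only possibilities, but they would allow the percentage to fall as signaling rose, even with a perfect LPS control. Disagreement with GFP would therefore be no reason to reject a direct measurement of the pathway.

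Keep the cohort, but make nuclear p65 in sorted stem cells the primary readout, scored blind and regardless of GFP status. Keep the cells cold and fix them promptly, since p65 moves within minutes, and use the gated LPS control to help interpret the reporter. If the two measures diverge, base the thesis claim on p65. Confidence is high that this is a sounder test of direction than the GFP percentage.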